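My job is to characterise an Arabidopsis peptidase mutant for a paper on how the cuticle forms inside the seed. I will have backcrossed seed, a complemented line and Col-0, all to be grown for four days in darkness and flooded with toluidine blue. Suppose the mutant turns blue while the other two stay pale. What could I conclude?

I would be observing one stage and writing about an earlier one. Finding something broken doesn't date the break, since it may have worked until later demands were placed on it. Complementation would tie the leak to the gene, but the cuticle could still have been tight in the seed and failed afterwards, perhaps under rapid elongation. I could conclude only that the seedlings leak, and calling that embryonic might put the failure too early.

For the paper I need to stain dissected embryos, fully expanded but not yet dry. Younger ones won't do, because wild type only starts keeping dye out around mid torpedo, even though its cuticle looks complete by heart stage. I'll match stages, discard injured embryos, give one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. Excess staining there would support an embryonic defect, while pale embryos would point to a later failure.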